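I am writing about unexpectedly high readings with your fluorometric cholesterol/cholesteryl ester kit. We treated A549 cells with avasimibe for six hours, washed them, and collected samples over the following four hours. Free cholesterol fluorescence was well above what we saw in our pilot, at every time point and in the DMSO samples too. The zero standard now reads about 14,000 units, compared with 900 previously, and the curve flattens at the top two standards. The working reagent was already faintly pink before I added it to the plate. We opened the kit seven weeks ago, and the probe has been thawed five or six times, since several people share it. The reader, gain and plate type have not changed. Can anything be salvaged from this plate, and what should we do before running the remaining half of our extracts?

The probe has most likely oxidized through repeated thawing and exposure to light and air. Pink working reagent and a fifteenfold higher blank show that fluorescent product formed before it met your samples. Contaminated buffer or enzyme mix is the next possibility. The flat top probably reflects detector saturation or probe depletion.

I would not report concentrations from this plate. Samples within the linear part of the curve may show a rough trend after blank subtraction, but ester values, calculated by difference, will be unreliable. Rereading a fresh plate at lower gain can fix saturation, but not the background.

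Keep the remaining extracts at -80°C and get fresh probe. Compare old and new probe in buffer alone and in complete working reagent. If only the old probe reads high, replacing it is enough. If both read high in buffer, replace the buffer. If the new probe reads high only with enzymes, use a new kit.

Before committing the extracts, confirm a linear curve with a blank near 900, and test one sample at two dilutions. Mix the working reagent just before use, discard it if pink, and measure free and total cholesterol on the same plate. Since the kit is shared, divide the new probe into single-use aliquots and store them dark and dry at -20°C.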